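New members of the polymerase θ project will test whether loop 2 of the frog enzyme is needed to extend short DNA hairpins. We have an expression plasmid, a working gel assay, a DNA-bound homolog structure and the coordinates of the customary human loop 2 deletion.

Copying the human deletion is the natural first choice, but it removes a primer-contacting boundary arginine whose loss alone may explain a defect. Long-duplex controls cannot separate hinge from body.

1. Map both endpoints onto the structure to locate contacts.
2. Delete only the disordered interior to test the body.
3. Restore only the arginine to the copied deletion to test rescue.
4. Change it to alanine in intact protein to test the hinge.
5. Titrate all constructs a thousandfold to compare equal conversion. An active interior deletion and add-back, with an impaired point mutant, implicate the hinge.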